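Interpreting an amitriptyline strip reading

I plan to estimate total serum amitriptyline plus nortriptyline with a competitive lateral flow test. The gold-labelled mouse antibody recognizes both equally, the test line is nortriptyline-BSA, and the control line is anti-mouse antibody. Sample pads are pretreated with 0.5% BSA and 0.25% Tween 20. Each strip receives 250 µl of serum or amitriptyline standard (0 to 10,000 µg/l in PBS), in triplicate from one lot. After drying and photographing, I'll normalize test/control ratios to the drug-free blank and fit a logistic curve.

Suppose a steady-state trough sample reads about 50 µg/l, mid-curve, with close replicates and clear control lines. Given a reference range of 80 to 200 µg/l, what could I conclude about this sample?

If this reading were wrong despite tight replicates and clear control lines, the likeliest cause would be the conversion from a PBS curve to a serum concentration. The control line shows that conjugate flowed, and the replicates show precision. Neither shows that the antibody had equal access to drug in the two liquids.

Here it probably did not. Amitriptyline and nortriptyline are roughly 90 to 95% bound in serum, mainly to alpha-1-acid glycoprotein and albumin, whereas your standards start out entirely free. Bound drug competes poorly for the antibody, so more gold reaches the test line and the sample reads low. The pad treatment will not equalize this, because a little dried 0.5% BSA is far less than the roughly 4% albumin in 250 µl of serum and supplies no acid glycoprotein. Tween and the antibody itself will pull some drug off the proteins, so you cannot assume the strip measures free drug either, or simply multiply by ten.

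The bias need not be large to matter. Recovery of about 60% would make a true 80 µg/l read as 50, and recovery below 25% would hide a level above 200. With this much binding and no extraction, a severalfold underestimate is quite plausible. Serum viscosity could also change the line ratio, though in a less predictable direction, and normalizing to a PBS blank corrects neither effect.

You therefore cannot conclude that this sample is subtherapeutic. Its total concentration is probably higher than 50 µg/l and could be within or above the range, so the reading should not prompt a dose increase. Rebuild the curve and blank in pooled drug-free serum, letting the spiked drug equilibrate, and check recovery of both compounds in several individual sera because binding varies between people. Alternatively, extract samples and serum standards identically. For a clinical decision, measure this sample by LC-MS/MS or HPLC.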